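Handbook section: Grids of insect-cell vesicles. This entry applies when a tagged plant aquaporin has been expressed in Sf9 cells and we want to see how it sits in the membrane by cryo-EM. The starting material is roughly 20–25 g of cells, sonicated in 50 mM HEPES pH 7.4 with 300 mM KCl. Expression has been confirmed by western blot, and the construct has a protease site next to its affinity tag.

Vesicles are much larger than the stray proteins, protease and fragments that accompany them off affinity resin. That smaller material probably explains why well-washed preparations can still image badly, which makes step 4 the critical one. Work at 4 °C.

1. Centrifuge the sonicate at 12,000g for 15 minutes, filter at 0.8 µm and keep the flowthrough from 10 ml of Q-Sepharose. This removes debris and strongly anionic contaminants.
2. Capture on affinity resin, wash extensively and elute with protease to select tagged vesicles. The working recipe includes 0.5 mM fluorinated fos-choline-8 during binding, below the roughly 3 mM at which it forms micelles.
3. Reduce to 0.5 ml in a 100 kDa regenerated-cellulose filter, then pellet aggregates at 10,000g for 2 minutes. Reserve an aliquot. Do not stop here, because the filter also retains contaminants above its cutoff.
4. Run the supernatant on a Superose 6 Increase 10/300 in elution buffer and pool the void, typically at 8.5–9 ml. Smaller material is delayed, which can greatly improve contrast and distribution. A towering void peak does not prove the input was clean, since scattering exaggerates vesicle absorbance. If recovery is low, look for very small vesicles in later fractions.
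5. Reverse the dilution by concentrating to about 30 µl in a 0.5 ml, 100 kDa filter. Hold on ice and make grids immediately.
6. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds so that they wet. Try them with and without ultrathin carbon.
7. Apply 2.5 µl at 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane. Screen blot times to find suitable ice.
8. Compare contrast, distribution and class averages with the reserved aliquot at matched vesicle concentration and ice thickness. Evidence is limited, losses are uncertain and these settings are only starting values. Drop the column only if the aliquot performs equally well.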